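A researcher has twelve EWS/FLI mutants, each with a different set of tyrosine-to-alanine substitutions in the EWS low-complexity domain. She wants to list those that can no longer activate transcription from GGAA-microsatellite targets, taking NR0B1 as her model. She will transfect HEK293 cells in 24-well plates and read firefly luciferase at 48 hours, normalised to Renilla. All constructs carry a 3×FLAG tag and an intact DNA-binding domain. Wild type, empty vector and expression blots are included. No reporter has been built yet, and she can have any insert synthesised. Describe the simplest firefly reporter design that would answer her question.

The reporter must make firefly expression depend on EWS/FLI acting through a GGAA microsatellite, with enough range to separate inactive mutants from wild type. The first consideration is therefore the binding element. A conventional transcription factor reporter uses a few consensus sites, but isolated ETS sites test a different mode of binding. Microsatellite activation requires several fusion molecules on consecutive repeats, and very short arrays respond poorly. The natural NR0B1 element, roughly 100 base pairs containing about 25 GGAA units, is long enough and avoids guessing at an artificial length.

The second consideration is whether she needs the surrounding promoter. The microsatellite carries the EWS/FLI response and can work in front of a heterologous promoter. That is established for wild type, but does it hold for a weakened mutant? Removing the surrounding DNA asks whether the repeat alone is enough, whereas she wants to know whether the mutant can still activate its target. A mutant that needed the surroundings would be listed as dead while every control looked fine.

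Whether such mutants exist cannot be settled by argument. It has been found experimentally that a tyrosine-substitution mutant can be nearly silent on the isolated NR0B1 repeat yet match wild type on the native promoter, with partial activity at endogenous genes. The evidence is narrow and the cause unproven, but that is exactly her kind of mutant.

She should clone about 1.6 kb of the native NR0B1 promoter, including the microsatellite and transcription start site, into a promoterless firefly vector. She should test all twelve on it alongside the isolated repeat before a minimal promoter. Only normally expressed mutants that fail on both go on her list. Those working on just one are context-dependent and should not be assumed fully functional.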